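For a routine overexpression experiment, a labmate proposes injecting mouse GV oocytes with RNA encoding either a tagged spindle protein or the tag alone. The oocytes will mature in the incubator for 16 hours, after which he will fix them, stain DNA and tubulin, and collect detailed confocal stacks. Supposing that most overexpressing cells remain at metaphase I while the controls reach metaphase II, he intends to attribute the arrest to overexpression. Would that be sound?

That interpretation would be sound. Confocal work can mislead when living oocytes are recorded as they attempt to divide. In particular, mouse GV oocytes that have received a metaphase II spindle-chromosome complex usually stall before anaphase during time-lapse acquisition, and do not show that stall when spared the imaging. An arrest seen only in movies therefore needs confirmation in unfilmed cells.

Here, fixation comes before the first scan. Each oocyte will have divided or stalled inside the incubator, and nothing about the later acquisition can change that outcome. His comparison is already between cells that were never filmed.

He should allocate oocytes from each collection to both RNAs, match the injection volumes, and fix the groups together. With the slides coded, he can classify each cell by its polar body, spindle and chromosome configuration, then compare the metaphase I fractions across independent collections. No additional imaging control is needed. If the expected difference holds, he should report that overexpression blocks progression beyond metaphase I over the 16-hour culture.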